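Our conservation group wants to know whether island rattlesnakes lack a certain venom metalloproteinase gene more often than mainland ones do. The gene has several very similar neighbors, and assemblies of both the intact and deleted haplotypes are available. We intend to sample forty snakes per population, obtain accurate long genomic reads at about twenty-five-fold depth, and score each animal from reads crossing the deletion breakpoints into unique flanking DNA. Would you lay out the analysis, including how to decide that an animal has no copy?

You can use conventional genotype calling throughout. Extra care over absence is needed when these proteins are scored by venom proteomics, because snakes missing a gene can nevertheless yield peptides attributed to it alone. There you would compare coverage and abundance between separate runs, or intensities against known negatives within a tandem mass tag batch. You will be reading the deletion directly from the chromosome, so peptide background has no route into your calls.

1. Check read quality, yield and sample identity for every snake.

2. Align the reads to the assembly carrying the intact haplotype, using a long-read aligner. Use the deleted haplotype to define the exact junction.

3. Keep confidently mapped reads that cross a breakpoint and are anchored in the unique flank.

4. Run a structural variant genotyper on this deletion in all animals, recording the reads that support each allele.

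5. Apply the same depth and quality filters to both populations. Ten informative reads and a genotype quality of 20 are reasonable starting points. Sequence failures more deeply or mark them as missing.

6. Accept the resulting genotypes. Support for both alleles indicates a heterozygote, and a confident homozygous deletion call means that the animal has no copy at this locus.

7. Look over several examples of each genotype in a genome browser, and check that missing calls are not concentrated in one population.

8. Calculate the deletion frequency as (2D + H)/(2N), where D is the number of deletion homozygotes, H the number of heterozygotes and N the number of animals called. Also calculate D/N, the proportion lacking the gene, and give confidence intervals for both.

Your question concerns animals with no copy, so make D/N the primary outcome. Avoid sampling known littermates, and compare the island and mainland counts with Fisher's exact test, using the genotypes as called.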